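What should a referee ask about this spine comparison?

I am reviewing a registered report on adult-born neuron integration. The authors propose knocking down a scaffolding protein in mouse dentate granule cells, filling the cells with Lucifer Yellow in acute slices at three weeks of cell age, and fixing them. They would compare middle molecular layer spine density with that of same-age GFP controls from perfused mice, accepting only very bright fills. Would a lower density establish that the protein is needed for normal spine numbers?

It would not, because this design can produce a large drop with an inert knockdown. At three weeks, these neurons show a little over half the spine density after slice filling that they show after perfusion. Selecting very bright cells does not guarantee protection.

The essential request is for control-construct cells filled alongside the knockdown cells, with comparable dye, brightness, delay after slicing, fill time and fixation. The authors should report knockdown divided by control and label every density by preparation. They can pencil in the perfused baseline × 0.56 for sample size planning, then substitute their own measured factor.

Would the knockdown ratio also hold in perfused tissue? My tentative guess is yes, going only on neuroligin-1 overexpression, whose ratio is similar across preparations even though its absolute effect roughly halves in fills. To make that claim, they would need both groups in both preparations, matched for age and layer, with ratios that agree.

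Recommend revision, and make filled controls a condition of acceptance.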